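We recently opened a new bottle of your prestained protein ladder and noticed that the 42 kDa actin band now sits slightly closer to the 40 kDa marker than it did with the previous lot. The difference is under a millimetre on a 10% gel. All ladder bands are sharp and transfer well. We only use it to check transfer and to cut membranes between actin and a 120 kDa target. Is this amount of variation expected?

Yes, a shift of under a millimetre is expected, and you can carry on using the new bottle. The dye attached to prestained proteins affects their migration, so apparent sizes vary slightly between lots. Ordinary differences between gels and runs can produce a shift of that size too.

Sharp bands that transfer well are all you need for your purposes. Keep cutting at around the 70 kDa position, which leaves plenty of room for both actin and your 120 kDa target.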